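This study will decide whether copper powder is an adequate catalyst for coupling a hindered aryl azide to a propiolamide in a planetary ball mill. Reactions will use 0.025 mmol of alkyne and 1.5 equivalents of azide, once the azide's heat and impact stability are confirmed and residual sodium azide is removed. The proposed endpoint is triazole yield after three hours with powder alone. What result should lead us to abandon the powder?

**Rationale.** The proposed endpoint cannot justify rejection. A bulky tetraphenylethene pair milled over copper mesh gives only about a tenth of its theoretical product in three hours, yet sodium ascorbate raises that roughly threefold, and eight hours with ascorbate more than doubles the improved figure. Ascorbate may free Cu(I) from surface oxides and hold it in that state, or it may help grinding uncover more metal. Powder in a planetary mill will not necessarily share these gains, so both factors will be tested.

**Conditions.** One arm will contain powder alone. The other will also contain 1.0 equivalent of sodium ascorbate (5.0 mg). Copper loading, liquid, balls and speed will be matched.

**Measurements.** Yield in each arm will be determined at three and eight hours by NMR against an internal standard.

**Contrasts.** We will compare the arms at each time to assess the additive, and the times within each arm to assess longer milling.

**Decision.** Each change that clearly raises yield will enter the working procedure. We will abandon the powder only if both arms remain poor at eight hours.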